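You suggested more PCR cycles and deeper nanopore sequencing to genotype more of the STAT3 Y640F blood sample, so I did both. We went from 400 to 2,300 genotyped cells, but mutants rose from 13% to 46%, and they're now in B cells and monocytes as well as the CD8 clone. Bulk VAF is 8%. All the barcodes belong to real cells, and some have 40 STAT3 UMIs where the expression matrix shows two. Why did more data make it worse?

The extra cycles I suggested probably created PCR chimeras, joining real barcodes to other cells' alleles, and deeper sequencing picked them up. I'm sorry, that was poor advice. Neither adds original molecules, so 40 UMIs against two points to artefacts, including UMI errors. Your VAF predicts about 16% heterozygous cells, close to your first result.

Try rescuing the data first. Build a strict set keeping only barcode and UMI pairs that Illumina assigns to STAT3, as separate evidence that each molecule existed. Merge UMIs within two edits, plot reads per UMI, and discard the low-support peak. Require around 80% allele agreement. Mutants should fall to roughly 8 to 16%, concentrated in the CD8 clone. Use strict calls to decide which cell types carry Y640F, and barcode-only calls just to compare expression within those, checking that strict calls agree in direction.

If the excess persists, reamplify the original cDNA in parallel reactions with longer extensions, stopping before the qPCR plateau. Expect a trustworthy yield nearer 400 cells than 2,300.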